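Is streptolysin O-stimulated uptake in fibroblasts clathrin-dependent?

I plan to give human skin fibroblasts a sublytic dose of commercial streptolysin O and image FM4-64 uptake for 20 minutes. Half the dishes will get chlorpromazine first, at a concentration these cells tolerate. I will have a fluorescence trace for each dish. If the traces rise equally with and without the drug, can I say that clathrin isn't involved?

Those traces would not be enough. Cells that tolerate a drug and a pore-forming toxin separately may be injured by the pair. In cultured glia, chlorpromazine reduces the endocytosis triggered by a little pneumolysin, but with more toxin it raises cytotoxicity and stops inhibiting. That isn't established for your toxin and cells, so build a test of combined damage into the experiment.

1. Prepare four groups at your working dose: vehicle, chlorpromazine, streptolysin O, and both agents.

2. Measure permeabilization in each during the same 20 minutes, as propidium iodide-positive cells divided by total cells. Use sister dishes if your optics cannot separate the two red dyes. Compare the combination with each single treatment. This matters most, because separate tolerance tests cannot reveal injury that needs both agents.

3. Confirm that your chlorpromazine treatment reduces uptake of labeled transferrin in these fibroblasts.

4. Divide each FM4-64 trace by its starting value. Then divide toxin by vehicle, and the combination by chlorpromazine alone. This allows for the drug's effect on resting uptake, although it cannot remove the effects of combined injury.

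Look at the damage counts before you interpret the curves. If the drug blocks transferrin, leaves damage unchanged and reduces stimulated uptake, your one sublytic dose is enough to support a clathrin contribution at that dose. If neither damage nor uptake changes, clathrin is still a candidate, so try less toxin or an unrelated inhibitor of the same route. If the combination adds damage, call the uptake result inconclusive and repeat both measurements at lower streptolysin O doses.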